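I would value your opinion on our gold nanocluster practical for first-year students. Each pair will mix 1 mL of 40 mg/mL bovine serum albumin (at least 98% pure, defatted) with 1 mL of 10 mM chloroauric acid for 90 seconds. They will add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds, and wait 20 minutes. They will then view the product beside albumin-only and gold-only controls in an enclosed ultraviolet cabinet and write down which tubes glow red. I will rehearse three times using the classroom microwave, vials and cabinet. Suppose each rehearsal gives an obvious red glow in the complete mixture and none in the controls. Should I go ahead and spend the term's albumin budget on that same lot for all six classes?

The red glow you are looking for is just what this chemistry should give. In alkaline solution, albumin reduces and holds the gold in species that emit red under ultraviolet light. Albumin alone may look faintly blue, and the lamp may add some violet, but neither is easily mistaken for red. Your two controls show that neither ingredient glows that way alone, which is all your students need for the observation they are recording.

Ten seconds at 150 W could be a temperamental step, because many microwaves achieve low power by switching on and off, and small volumes heat unevenly. Twenty minutes is also a fairly short time for the emission to develop. Those would worry me if you were borrowing the timings untested, but you will have succeeded three times with the classroom oven, vials and cabinet. Students will pipette and time things less precisely than you do, so their tubes will vary in brightness. An obvious glow leaves room for that when the answer is simply yes or no.

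As for the purchase, albumin preparations can differ in bound fatty acids, free thiols and impurities, and a purity figure alone would not guarantee this reaction. However, you are buying the very lot you rehearsed with, so you will have direct evidence that it works. The dry protein should easily last a term when stored as labelled. Nor does teaching six classes scale up the chemistry, since every pair repeats the same 2.2 mL reaction with 40 mg of albumin. Nothing important changes between what you will have tested and what you are paying for, apart from whose hands do the mixing.

If the rehearsals turn out as you describe, go ahead and buy that lot for all six classes, and run the practical as written. An occasional pair may get a weak tube through a missed addition or poor mixing, but I would be very surprised by a whole class failing, and further trials would be unlikely to change your decision.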